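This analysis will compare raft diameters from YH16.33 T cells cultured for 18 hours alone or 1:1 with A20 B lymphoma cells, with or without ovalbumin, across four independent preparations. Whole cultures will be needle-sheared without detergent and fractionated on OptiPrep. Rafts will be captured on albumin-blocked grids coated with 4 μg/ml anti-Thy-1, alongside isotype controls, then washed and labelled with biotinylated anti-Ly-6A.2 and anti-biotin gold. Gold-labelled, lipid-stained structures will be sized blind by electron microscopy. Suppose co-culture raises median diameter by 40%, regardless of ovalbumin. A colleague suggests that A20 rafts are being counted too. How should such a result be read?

A20 cells will contribute a substantial share of the membrane in the mixed lysate, and their rafts will float with the T cell rafts. To be counted, however, a structure must both be retained by anti-Thy-1 and be labelled for Ly-6A.2. A20 is a B cell line lacking Thy-1, and it comes from BALB/c mice, which carry the other Ly-6 allele. Its rafts would therefore have to stick nonspecifically to a blocked grid, survive washing and then acquire stray gold.

A few such structures would barely move a median. To raise it by 40%, they would have to be both larger than T cell rafts and a sizeable fraction of everything scored, and sticking on that scale would be obvious on the isotype grids. Mixing of the two cells' membranes during preparation is also unlikely to be extensive, because shearing without detergent avoids detergent-driven coalescence. With near-empty isotype grids, counting of A20 rafts is not a credible explanation.

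Blind sizing guards against selective measurement, and the comparison will use the four preparations as its replicates. Because the increase is the same with and without ovalbumin, it does not require the added antigen.

We will therefore read the result as showing that co-culture with A20 cells increases the median diameter of Thy-1-positive, Ly-6A.2-positive rafts recovered from YH16.33 T cells by about 40%, independently of ovalbumin.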